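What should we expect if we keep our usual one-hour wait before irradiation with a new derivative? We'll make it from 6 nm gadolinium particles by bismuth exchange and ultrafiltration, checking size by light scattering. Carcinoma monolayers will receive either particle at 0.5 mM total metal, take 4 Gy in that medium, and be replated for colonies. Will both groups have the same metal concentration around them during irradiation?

Reusing a schedule after reworking a particle this small can cause trouble, because a filter responds sharply to slight changes near its cutoff. After intravenous injection, such a derivative can outlast its parent in blood, probably because processing removes the particles that kidneys excrete fastest. Animal work therefore calls for Taylor dispersion sizing and a new time course.

That effect needs a kidney, however, and your cells remain in their dosing medium. Nothing filters either particle out of the dish, so expect essentially the same concentration in both groups. Dose at 0.5 mM, wait your usual hour, irradiate and replate as planned.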